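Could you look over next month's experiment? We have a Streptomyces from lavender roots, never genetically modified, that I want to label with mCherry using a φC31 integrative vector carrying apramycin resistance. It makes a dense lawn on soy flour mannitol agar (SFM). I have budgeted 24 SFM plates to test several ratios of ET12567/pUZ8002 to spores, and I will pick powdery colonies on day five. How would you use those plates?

Spend them on media first, because every ratio could fail if SFM does not suit mating in this strain. A dense lawn cannot tell you that.

1. Make casein starch agar (10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, pH 7). It can succeed where SFM fails, though how often is unknown. Supplement both with 10 mM MgCl₂.
2. Cross both agars with two donors, yours and S17-1, and with 10⁷ or 10⁸ spores. Methylating S17-1 may yield over ten times more unless your isolate restricts methylated DNA. Duplicates plus one plasmid-free control per combination make 24 plates.
3. Heat the spores (50 °C, ten minutes), pregerminate them in broth (37 °C, two hours) and plate with 10⁷–10⁸ washed donors.
4. Allow 14–20 hours at 30 °C, then overlay with pretested levels of nalidixic acid and apramycin.
5. Keep picking through day ten at least. Include creamy, bald colonies, which may sporulate again on selective agar lacking added magnesium or calcium.
6. Verify both junctions and loss of empty attB, and compare fluorescence with the parent.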